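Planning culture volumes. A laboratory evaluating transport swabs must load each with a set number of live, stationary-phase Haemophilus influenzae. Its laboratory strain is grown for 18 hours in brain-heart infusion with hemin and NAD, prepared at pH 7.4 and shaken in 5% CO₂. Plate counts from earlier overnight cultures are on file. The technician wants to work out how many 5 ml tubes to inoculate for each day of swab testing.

The volume required is the total CFU needed divided by CFU/ml at harvest. Using the filed counts would build an avoidable loss into that calculation. H. influenzae acidifies its medium, yet grows well from a start as alkaline as pH 9.0. That start gives roughly fourfold more survivors at 18 hours than pH 7.5, probably by neutralizing acid, so about a quarter as much culture may suffice.

Settle the medium first. Titrate autoclaved, cooled broth to pH 7.5, 8.5 and 9.0 with NaOH, filter-sterilize, and add fresh hemin (10 µg/ml) and NAD (2 µg/ml). Inoculate immediately and equally, plate at 18 hours, and repeat on two more days. Choose the highest mean count, then calculate:

Tubes = (swabs × CFU per swab) ÷ (CFU/ml × 5 ml), rounded up.

This local check matters because the evidence covers few conditions, and 9.0 is not a proven optimum. The advice does not extend to ornithine-supplemented broth, which some strains make lethally alkaline. Finally, confirm that growth pH does not itself change survival on the swabs.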